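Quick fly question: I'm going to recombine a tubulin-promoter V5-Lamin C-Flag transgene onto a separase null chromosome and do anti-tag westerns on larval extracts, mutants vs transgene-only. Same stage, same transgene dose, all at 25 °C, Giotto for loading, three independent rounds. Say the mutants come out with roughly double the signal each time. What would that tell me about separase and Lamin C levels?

The obvious reading is that separase normally keeps Lamin C levels down, so losing it roughly doubles the protein. Because the transgene runs off a tubulin promoter at matched dose, that points to regulation after transcription, such as slower turnover, rather than an effect on the native promoter.

What could undo that is the tags making the protein behave unlike native Lamin C, for instance by keeping it out of the lamina. But V5 and Flag are short, and fly Lamin C has no C-terminal CaaX motif, so there is no prenylation step for a tag to block. Both genotypes also carry the identical protein, so a general tagging defect would affect both. To create your difference, the tags would have to confer a dependence on separase that the native protein lacks, and nothing here suggests that.

The straightforward reading holds: separase loss raises Lamin C about twofold, most likely post-transcriptionally, whether separase acts on it directly or indirectly.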